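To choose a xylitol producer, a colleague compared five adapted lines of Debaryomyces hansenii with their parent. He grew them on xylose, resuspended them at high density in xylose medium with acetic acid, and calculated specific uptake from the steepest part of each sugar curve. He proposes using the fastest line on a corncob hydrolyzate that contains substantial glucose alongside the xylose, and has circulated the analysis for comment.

The analysis measures induced capacity, but the corncob process also requires cells to move from glucose to xylose in acid. Xylose preculture bypasses that transition, and fitting the steepest slope discards any remaining lag. If adaptation shortened the transition, he could be choosing the wrong line. The evidence for this is narrow and comes from another yeast, so he should check it directly.

He should grow every line and the parent separately on glucose and on xylose, harvest at the same stage before the sugar is gone, and wash without sugar. Both sets then go into xylose at equal high density, with and without acetic acid, at matched pH and aeration.

Uptake should be the drop in xylose concentration divided by elapsed time and mean biomass concentration, from inoculation to a common point before depletion. Each set gets its own ranking against the parent. Should the leaders differ, the glucose-grown ranking better suits his feed. Xylitol yield and volumetric productivity in the actual hydrolyzate should settle the final choice.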